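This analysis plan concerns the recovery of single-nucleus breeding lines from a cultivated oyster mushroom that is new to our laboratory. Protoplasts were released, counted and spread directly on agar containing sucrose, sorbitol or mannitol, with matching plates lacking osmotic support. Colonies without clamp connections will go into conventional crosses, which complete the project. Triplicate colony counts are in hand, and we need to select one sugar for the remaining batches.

Select the sugar that gives the highest regeneration. Calculate the percentage as 100 × (colonies with osmotic support − colonies without) / protoplasts plated, and report each mean with its spread.

That ranking can mislead when it is used to choose the buffer for PEG-mediated DNA delivery, because a sugar that supports excellent regrowth may yield almost no transformants. These protoplasts, however, go straight onto agar and receive neither DNA nor PEG. Regrowth is the outcome the breeders need, so the existing counts answer the question and no further screen is planned.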